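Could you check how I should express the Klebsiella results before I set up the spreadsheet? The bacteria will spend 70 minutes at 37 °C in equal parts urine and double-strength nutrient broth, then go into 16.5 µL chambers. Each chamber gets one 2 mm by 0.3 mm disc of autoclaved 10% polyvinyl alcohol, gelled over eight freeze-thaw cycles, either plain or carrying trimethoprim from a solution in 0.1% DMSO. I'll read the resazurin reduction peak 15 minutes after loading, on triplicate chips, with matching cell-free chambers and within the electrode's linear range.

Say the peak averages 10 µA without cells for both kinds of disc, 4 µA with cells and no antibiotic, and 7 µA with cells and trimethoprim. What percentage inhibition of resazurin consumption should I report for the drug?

I'll start with what the peak measures, which is the resazurin still left, so consumption is the drop from the matching cell-free value. Untreated cells account for 10 − 4 = 6 µA, and treated cells account for 10 − 7 = 3 µA.

Could the drug disc alter the electrode response, or soak up dye differently from the plain one? That would distort the comparison, but both discs give 10 µA without cells, so I see no sign of it. I also wonder about the DMSO, which the plain disc lacks. Each disc holds roughly 0.9 µL, so even complete release into 16.5 µL gives only about 0.006%, far below the percent levels that trouble bacteria. Finally, if the untreated cells had exhausted the dye, I would underestimate the inhibition, but 40% of the signal remains and is within the linear range.

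So I would report 50% inhibition of resazurin consumption at 15 minutes. In the spreadsheet, I'd use 100 × [1 − (drug blank − drug with cells)/(plain blank − plain with cells)], which here is 100 × (1 − 3/6). I'd keep the two blanks in separate columns in case they differ on later chips.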